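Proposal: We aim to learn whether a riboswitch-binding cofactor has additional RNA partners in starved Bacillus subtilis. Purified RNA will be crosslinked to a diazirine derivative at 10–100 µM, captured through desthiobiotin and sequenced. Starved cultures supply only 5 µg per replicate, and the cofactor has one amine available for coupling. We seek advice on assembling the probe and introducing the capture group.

Review: Scarce material makes it tempting to build everything into one molecule, so that the capture group is present during binding. But a substantial addition to a small ligand can change how the whole thing behaves. Peptide chemists meet this when a dye makes a soluble peptide insoluble, for unexplained reasons, even far from its binding motif.

For your probe, the known trouble is indiscriminate capture. Preinstalled desthiobiotin, or its linker, probably associates loosely with many RNAs, which light then traps. That background can hide genuine targets even if competition succeeds, so you could wrongly report no additional partners.

Acylate the amine with a compact NHS ester carrying both a diazirine and a terminal alkyne, and crosslink using this small alkyne probe. Precipitate the RNA, then click on 0.1 mM desthiobiotin azide. Expect to lose roughly half, and accept that even with 5 µg, because selectivity is what limits detection. Budget for a matched diazirine-alkyne without cofactor, and call hits against it in triplicate.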